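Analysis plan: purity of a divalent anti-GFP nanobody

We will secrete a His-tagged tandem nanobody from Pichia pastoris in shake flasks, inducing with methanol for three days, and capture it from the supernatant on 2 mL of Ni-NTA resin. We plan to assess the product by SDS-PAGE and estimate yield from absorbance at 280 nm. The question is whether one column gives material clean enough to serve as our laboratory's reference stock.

Purity will be judged by spectrum as well as by gel. Nanobodies made this way can look over 90% pure by SDS-PAGE while carrying a yellow pigment, which absorbs broadly near 400 nm and survives the imidazole wash. A wash with lauryldimethylamine N-oxide (LDAO) removes it without noticeable protein loss.

All steps will use 20 mM Tris, 150 mM NaCl, pH 8.0:

1. Wash with 40 mL (20 column volumes) containing 20 mM imidazole.
2. Wash with 40 mL containing 1% LDAO.
3. Rinse with 60 mL of buffer alone.
4. Elute with 300 mM imidazole.

No substitution will be made in step 2, because in practical experience neither 1 M NaCl nor 1% Triton X-100 clears the color.

We will scan concentrated eluate against elution buffer and cross-check yield by gel, since any pigment may inflate the 280 nm reading. We will also test GFP binding, because retention of antigen binding is known for only one fusion. The stock will be accepted if it has a clean gel, binds GFP and shows no detectable absorbance at 350–500 nm.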